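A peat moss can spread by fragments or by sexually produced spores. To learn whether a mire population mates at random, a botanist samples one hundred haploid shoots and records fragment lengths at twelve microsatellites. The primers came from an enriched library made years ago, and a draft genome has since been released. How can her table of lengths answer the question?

Begin with two shoots. At marker j, let their distance be 0 if the alleles match and 1 otherwise. Add these distances across markers to obtain D. Over all pairs of shoots,

var(D) = Σvar(j) + 2Σcov(j,k).

Fragmentation copies whole genotypes, making the covariances positive. Random mating reshuffles unlinked loci, bringing them near zero. Dividing the summed covariances by their upper bound gives the standardized index of association:

r̄d = Σcov(j,k) / Σ√(var(j) × var(k)).

However, a library can yield the same region twice under different names. Suppose L markers each have variance v, and m pairs are perfectly redundant. Each such pair contributes v to the numerator, while the denominator is vL(L−1)/2. Thus, even under random mating,

r̄d ≈ m / [L(L−1)/2].

Two such pairs among twelve markers would give about 0.03, or less with incomplete association. Permuting columns separately erases this contribution from the null distribution, so it looks like clonality. Removing duplicate shoots leaves the duplicate columns, and collecting more shoots only makes false rejection likelier. The remedy must therefore act on the markers.

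1. Locate the primers in the draft genome and group nested, overlapping or adjacent markers, remembering that different contigs may still be linked.
2. For unplaced markers, cross-tabulate alleles and run poppr's `pair.ia` after provisional clone correction. Constant size offsets or exceptional pairs are only suggestive, so treat those removals as a sensitivity analysis.
3. Keep one marker per group, ranked by reliability, completeness and then diversity.
4. Define genotypes anew, verify that their accumulation curve levels off, and clone-correct.
5. Run `ia` with 999 permutations on the complete and corrected data, with the corrected test taking precedence.
6. Exchange each retained marker for its partner and repeat. A rejection that needs both partners indicates redundancy.

Any remaining covariance may also come from mixed lineages or admixture, so test within lineages if the sample allows.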